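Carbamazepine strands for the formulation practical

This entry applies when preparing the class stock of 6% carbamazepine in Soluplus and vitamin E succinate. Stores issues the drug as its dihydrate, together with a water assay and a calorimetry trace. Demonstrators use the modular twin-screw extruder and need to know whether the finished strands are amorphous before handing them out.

1. Check the trace for an exotherm following dehydration, which suggests the temporary disorder this procedure uses. Keep the powder hydrated, because dried crystals seed regrowth.

2. **Leave the drug out of the main hopper.** Premixed dihydrate can dry and recrystallize while the polymer is too stiff to accept it. Melt the 70:30 polymer and plasticizer alone, using two kneading blocks at 140 °C.

3. Hold the barrel at 60 °C from the drug port through the die, and measure the melt. This permits dehydration while staying below recrystallization at about 85–90 °C.

4. Dose dihydrate at that port at dry throughput × 0.06 / (1 − water fraction). The divisor corrects for its water.

5. **Fit a 90° kneading block directly after the port.** Even small loadings recrystallize unless promptly worked into the melt.

6. Examine strands under a polarizing microscope beside an anhydrous control made identically, because other tests overlook sparse crystals. Improve mixing before trying more heat. Recheck before class, as storage stability is unknown.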